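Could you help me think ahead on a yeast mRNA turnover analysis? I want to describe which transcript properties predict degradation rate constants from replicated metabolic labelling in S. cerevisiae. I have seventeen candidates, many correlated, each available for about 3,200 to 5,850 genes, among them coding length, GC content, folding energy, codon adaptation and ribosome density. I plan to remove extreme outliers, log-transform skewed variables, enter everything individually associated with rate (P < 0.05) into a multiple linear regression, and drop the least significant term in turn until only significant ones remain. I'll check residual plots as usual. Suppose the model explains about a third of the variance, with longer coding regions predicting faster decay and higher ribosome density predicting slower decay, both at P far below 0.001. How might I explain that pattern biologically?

Backward elimination keeps terms that add information given the others, so correlated predictors can substitute for each other depending on the selection rule. That mainly affects marginal terms and near duplicates. With thousands of genes, seventeen candidates and two effects this strongly supported, another order or criterion is unlikely to remove or reverse either, so it is reasonable to interpret them.

The ribosome density effect fits competition between translation and decay. Yeast mRNAs are mostly degraded by deadenylation, decapping and then 5′ to 3′ digestion by Xrn1. Efficiently initiated transcripts carry more ribosomes, and their caps are more often occupied by eIF4E and eIF4G, which hinder decapping.

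Longer coding regions offer more opportunities for ribosome stalling, premature termination or cleavage, and may form the protective loop between cap and poly(A) tail less readily. Selection probably contributes too, since many abundant housekeeping proteins come from short, heavily translated, stable messages.

I would present this as consistent with efficient translation protecting mRNA, with length adding a separate association whose mechanism is less certain.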